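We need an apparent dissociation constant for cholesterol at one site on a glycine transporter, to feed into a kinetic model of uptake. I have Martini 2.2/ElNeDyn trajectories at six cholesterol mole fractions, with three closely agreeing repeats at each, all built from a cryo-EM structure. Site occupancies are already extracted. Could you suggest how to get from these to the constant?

Most people would immediately fit p = c/(K + c), with c the mole fraction. That can yield a smooth curve for the wrong pocket, because the backbone network allows an inward side chain to swing into the lipid at every concentration.

Before fitting, track the distance x from each bulky site residue's outer bead to a core backbone bead, and compare it with your mapped structure. If nothing flips, go ahead. How common flips are is not established.

If one persists, see whether experimental structures and atomistic simulation keep that residue inward. If so, separate the frames using p = f·p_native + (1 − f)·p_flipped, where f is the native fraction. Unequal occupancies, or too few native frames, call for a rerun.

Restart all six compositions inward, applying V = ½k(x − x₀)² to that residue through equilibration and production. Take x₀ from the structure and k ≈ RT/σ² from the atomistic standard deviation, tuning only for orientation. Check that x is restored and other, distant sites hold steady. Report both fits, and give your kinetic model the corrected K.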